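How can a strong root colonizer give an ordinary colony count? Clumping Bacillus strains form thick biofilms on seedlings in liquid culture, but much of that growth shears away when the roots are rinsed. Dispersed strains lose less, so counts from washed roots underrate the clumpers.

Whenever physical state decides what survives handling, recovery can be mistaken for quantity. The question arises in our own cell work.

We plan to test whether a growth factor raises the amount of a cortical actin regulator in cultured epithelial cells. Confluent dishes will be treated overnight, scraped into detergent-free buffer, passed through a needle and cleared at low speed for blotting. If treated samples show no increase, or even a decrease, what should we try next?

Clearing is our version of the rinse, and regulator bound to heavy membranes or cytoskeleton is the biofilm. If treatment drives more into that state, the supernatant will understate the treated cells' content, and we could dismiss a real increase. Helpfully, our lost material stays in the tube, where it can be measured.

For these cells that remains a suspicion. But in worm homogenates lacking detergent, even 1,000 rpm can pellet shares so different between genotypes that redistribution passes for a twofold loss. Before changing dose or timing, analyse the spin as a fractionation.

1. Homogenize treated and control cells identically, and save uncleared input.
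2. Spin the remainder as usual, recording the g-force.
3. Resuspend each pellet to the volume of its supernatant.
4. Boil input, pellet and supernatant in SDS sample buffer, and load equal volumes.
5. Confirm that pellet (P) and supernatant (S) signals roughly sum to the input.
6. Judge abundance from the uncleared input, and redistribution from P/(P + S).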